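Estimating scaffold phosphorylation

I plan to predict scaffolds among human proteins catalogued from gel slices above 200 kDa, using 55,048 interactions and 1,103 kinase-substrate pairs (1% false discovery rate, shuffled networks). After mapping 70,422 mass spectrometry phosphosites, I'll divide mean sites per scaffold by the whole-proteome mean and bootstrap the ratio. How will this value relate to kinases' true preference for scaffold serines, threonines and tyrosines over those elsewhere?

I'll start with what the ratio measures. Sites per protein equals the number of serines, threonines and tyrosines multiplied by the fraction seen phosphorylated. Only that fraction bears on kinase preference, so I need the two sets to offer similar numbers of residues.

Here they don't. At roughly 110 Da per residue, a 200 kDa protein has about 1,800 residues, against roughly 550 for the average human protein. Some smaller proteins will run high through modification or aggregation, but my predicted scaffolds will mostly be very long because the candidate pool is. With similar composition and identical phosphorylation per residue, I'd expect a ratio of roughly three to five. That could make even a twofold preference against scaffolds look like enrichment. The shuffled networks control false scaffold calls without correcting this, and bootstrapping will just put an interval around the inflated value.

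I also wonder about detection. These candidates have already been seen experimentally and are selected through known interactions and kinase-substrate relationships, while the whole proteome includes scarce, poorly studied proteins with few recorded sites. That probably pushes the ratio further up, though I can't size it as confidently as the length effect.

So I expect the value to overstate the true preference substantially, probably severalfold, and to sit well above one even if there is no preference. I'd instead divide phosphosites by the number of serines, threonines and tyrosines, and compare scaffolds with non-scaffolds from the same gel slices, matched as far as possible for length, abundance and interaction count. Any excess that survives would show denser observed phosphorylation on scaffolds, which is much closer to the preference you want.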